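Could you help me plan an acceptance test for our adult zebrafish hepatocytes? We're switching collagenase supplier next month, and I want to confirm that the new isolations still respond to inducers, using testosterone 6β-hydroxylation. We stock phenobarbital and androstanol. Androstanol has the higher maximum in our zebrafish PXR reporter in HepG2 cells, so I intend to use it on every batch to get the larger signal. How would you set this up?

Compare both compounds in your first isolation before choosing. The reporter roughly predicts their inducing concentrations but reverses their maxima, so expect about twice as much 6β-hydroxylation from phenobarbital.

Expose the hepatocytes for 48 hours, with vehicle and viability controls. Center androstanol near 20 μM and extend it to about 200 μM. Take phenobarbital to about 3 mM, since it needs around 0.9 mM for half its effect, and a low dose could make good cells look unresponsive. Adopt whichever gives the higher hepatocyte maximum as your batch control.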